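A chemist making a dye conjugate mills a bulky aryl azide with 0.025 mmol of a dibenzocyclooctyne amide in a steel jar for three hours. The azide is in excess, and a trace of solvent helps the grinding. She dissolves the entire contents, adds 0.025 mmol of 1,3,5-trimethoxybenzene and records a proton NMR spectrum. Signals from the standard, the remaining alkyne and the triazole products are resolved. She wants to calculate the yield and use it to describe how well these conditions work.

The calculation follows from how product forms and how it generates a signal.

1. Identify what drives the reaction. A terminal alkyne milled on copper mesh depends on Cu(I) supplied by the surface. With bulky partners, a short run can then reflect poor activation and badly understate the attainable yield. That situation calls for trying one equivalent of sodium ascorbate and 6–8 h of milling, despite the copper being metallic.

2. Check whether that dependence exists here. A dibenzocyclooctyne reacts with azides because of ring strain and needs no copper. There is no catalyst to activate, so ascorbate has no role and the ordinary calculation applies.

3. Relate signal to amount. In a fully relaxed spectrum, an integral I equals k × N × n, where N is the number of contributing protons per molecule, n is the amount of compound and k is common to all signals. Use a relaxation delay of at least five times the longest relevant T1.

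4. Eliminate k by dividing the product equation by the standard equation. This gives n(product) = n(standard) × [I(product)/N(product)] / [I(standard)/N(standard)]. The standard's aromatic singlet has N = 3. These triazoles have no hydrogen on the triazole ring, so use another assigned signal, and sum the regioisomers.

5. Divide by the starting amount of limiting alkyne. The percentage yield is 100 × n(product)/0.025 mmol. Because standard and alkyne were used in equal amounts, this is simply 100 times the ratio of the integrals per proton.

6. Calculate the remaining alkyne in the same way. Product and alkyne should total about 0.025 mmol, and a shortfall suggests side reactions or incomplete recovery.

She can report the result as the three-hour NMR yield under her stated conditions, with no additive control needed.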